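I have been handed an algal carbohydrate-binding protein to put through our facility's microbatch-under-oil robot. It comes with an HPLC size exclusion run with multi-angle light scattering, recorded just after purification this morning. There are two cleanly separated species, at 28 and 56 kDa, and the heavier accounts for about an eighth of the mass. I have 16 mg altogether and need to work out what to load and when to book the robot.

I should book two sessions, each directly after a separation: one today, and one after ageing half the stock at 4 °C. Today's eighth need not be my limit, since a slowly assembling dimer can dominate within days and fill a whole screen.

I'll hold 8 mg at several mg/mL and repeat the same injection daily for at least three days. For dimer/(monomer + dimer), I need UV areas, because scattering overweights the heavier species. A plateau triggers the second preparative run. Aggregation or lost recovery brings it forward, and an unchanging ratio makes further waiting pointless.

At each session I'll take the peak centres, match their mass concentrations, and dispense them separately into the same conditions. Leftovers get flash-frozen immediately.

Even if the fractions regenerate each other, I mustn't merge them or leave them in the robot queue. Under oil, too, crystals might come from just one species, and only soon after elution. The precedent is slight, so I'll screen both and log their ages.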